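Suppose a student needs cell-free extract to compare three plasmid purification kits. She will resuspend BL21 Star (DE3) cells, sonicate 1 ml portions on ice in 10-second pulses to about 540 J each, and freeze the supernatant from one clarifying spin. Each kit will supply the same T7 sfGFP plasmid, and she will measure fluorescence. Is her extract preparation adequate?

1. Each milliliter receives about 540 J. Why does that matter?

This is moderate sonication, which generally gives high yields without further treatment.

2. When would this strain benefit from run-off, meaning an hour at 37°C and a second spin?

It benefits after over-sonication, at about 1,070 J/ml. Run-off then raises yield, even though it is customarily omitted for T7 expression in BL21 Star (DE3).

3. Should she add it?

No. She is using half that energy, so the custom holds. She should clarify, freeze and compare her kits as planned.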